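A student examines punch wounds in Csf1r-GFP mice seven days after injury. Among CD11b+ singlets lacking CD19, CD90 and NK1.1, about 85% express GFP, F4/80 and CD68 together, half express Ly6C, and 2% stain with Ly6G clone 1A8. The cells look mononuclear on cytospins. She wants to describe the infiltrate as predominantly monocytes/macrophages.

**When can these macrophage features mislead?**

They mislead when inflamed skin contains many Ly6G+ cells. Such cells can accumulate late, appear mononuclear and express Csf1r-GFP, F4/80 and CD68 despite probably not deriving from monocytes.

**Does that apply to her wounds?**

It does not. Only 2% of her gate stains with a Ly6G-specific antibody, far too little to account for the 85% carrying macrophage markers.

**What should she report?**

She should go ahead and call the day-seven infiltrate predominantly monocytes/macrophages, giving her gates and percentages as usual.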